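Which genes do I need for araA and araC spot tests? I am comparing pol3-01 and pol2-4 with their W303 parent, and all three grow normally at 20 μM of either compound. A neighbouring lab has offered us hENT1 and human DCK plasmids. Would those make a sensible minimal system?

Take the DCK, but pair it with human adenosine kinase, ADK. What your cells chiefly lack is the first phosphorylation of these nucleosides. DCK suits araC but is relatively poor with araA, which is ADK's job. You can skip hENT1 because yeast's own uptake is enough on defined plates lacking thiamine, adenine, uracil and leucine. Integrate both kinases at LEU2, fix ade2 and ura3, and adjust each dose until pol3-01 is inhibited while the engineered parent grows. Expect pol2-4 to need more drug.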